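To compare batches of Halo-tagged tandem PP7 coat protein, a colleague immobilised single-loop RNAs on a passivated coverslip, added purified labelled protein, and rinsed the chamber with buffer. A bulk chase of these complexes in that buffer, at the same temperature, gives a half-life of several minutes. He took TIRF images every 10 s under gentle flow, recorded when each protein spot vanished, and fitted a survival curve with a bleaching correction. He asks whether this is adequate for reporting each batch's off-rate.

His approach is sound. Frames this far apart become misleading when a binder leaves within seconds and is replaced between pictures. Tandem PP7 coat protein can behave that way in living cells despite its tight affinity in vitro, and a seemingly continuous spot may then represent several molecules.

Here the complexes are in buffer, where their lifetime has been measured directly and is minutes long. A 10 s interval is well below a tenth of that lifetime. The flow also carries free protein away, so a vacated loop is very unlikely to be refilled. Each track therefore follows one complex, and faster imaging would mainly add bleaching.

He should keep fitting the surviving fraction to exp(−k_obs × t), treating spots still present at the end as censored and excluding sites where the RNA disappears. He then obtains k_off = k_obs − k_bleach, with bleaching measured on permanently attached dye under the same illumination schedule. He can compare batches on that basis and report the values as off-rates in this buffer, without presenting them as cellular residence times.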